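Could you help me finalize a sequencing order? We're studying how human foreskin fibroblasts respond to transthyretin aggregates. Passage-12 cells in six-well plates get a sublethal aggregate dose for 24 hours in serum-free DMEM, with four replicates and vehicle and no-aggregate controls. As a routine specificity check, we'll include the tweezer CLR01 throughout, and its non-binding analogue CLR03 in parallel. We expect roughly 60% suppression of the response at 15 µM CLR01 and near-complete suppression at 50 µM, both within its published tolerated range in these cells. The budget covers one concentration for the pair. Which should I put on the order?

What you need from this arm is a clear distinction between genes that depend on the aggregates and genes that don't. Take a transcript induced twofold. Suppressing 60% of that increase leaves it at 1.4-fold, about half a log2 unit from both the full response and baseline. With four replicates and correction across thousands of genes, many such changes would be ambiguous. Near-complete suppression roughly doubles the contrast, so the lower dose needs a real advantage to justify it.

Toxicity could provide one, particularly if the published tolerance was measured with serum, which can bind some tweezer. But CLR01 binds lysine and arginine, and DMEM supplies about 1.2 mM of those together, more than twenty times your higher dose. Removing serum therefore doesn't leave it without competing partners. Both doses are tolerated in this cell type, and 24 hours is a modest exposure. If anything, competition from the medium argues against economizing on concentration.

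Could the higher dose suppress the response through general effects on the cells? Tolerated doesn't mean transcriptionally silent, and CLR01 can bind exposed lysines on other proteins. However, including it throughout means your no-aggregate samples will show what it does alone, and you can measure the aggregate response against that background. What about CLR03 at the same dose? It is a useful control only if its cells stay as healthy as those given vehicle, and the tolerated range you quote belongs to CLR01. One might expect the non-binding analogue to be gentler, but measurements indicate that it can be the more toxic, which no argument from binding would predict. Over 24 hours without serum, foreskin fibroblasts can lose viability once CLR03 exceeds about 17 µM. The exact onset and mechanism are uncertain, as the data are sparse.

That gives the lower dose its real advantage. At 50 µM you risk comparing protected cells with cells injured by the control, which would say little about specificity however large the contrast. Order 15 µM for both compounds and judge suppression across the aggregate-responsive genes together. As that is near the apparent limit, run a small viability titration of your CLR03 batch under the same conditions before sending samples.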